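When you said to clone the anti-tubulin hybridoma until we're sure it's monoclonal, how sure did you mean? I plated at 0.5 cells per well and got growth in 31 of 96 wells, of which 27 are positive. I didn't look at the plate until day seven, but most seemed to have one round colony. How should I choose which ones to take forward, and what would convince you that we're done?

I'd do one more round. Growth in 31 of 96 wells implies about 0.4 colony-forming cells per well, so roughly 82% of growing wells came from one cell, assuming no clumps. A single round colony improves those odds, but by day seven two can have merged. The four negatives may be nonproducers or just slow growers.

Choose three to five wells with one compact colony, healthy growth and a strong signal for the colony's size. The highest reading may only mean more cells. Expand them, confirm tubulin binding in your intended application, and freeze two or three vials of each.

Reclone the best two or three from a well-dispersed suspension at 0.3 cells per well, one plate each, with conditioned medium or cloning supplement if needed. Inspect on day one and again around day three, including the well edges, and mark wells with a single origin.

I'd call it done when your chosen clone comes from a marked well and every well-grown sister is positive, ideally 20 or more. Retest any negatives a few days later. If they stay negative, clone again, and switch to a backup if they keep appearing, since that suggests unstable secretion. Then check for a single isotype, bank about ten vials, and confirm that secretion holds over a month in culture.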